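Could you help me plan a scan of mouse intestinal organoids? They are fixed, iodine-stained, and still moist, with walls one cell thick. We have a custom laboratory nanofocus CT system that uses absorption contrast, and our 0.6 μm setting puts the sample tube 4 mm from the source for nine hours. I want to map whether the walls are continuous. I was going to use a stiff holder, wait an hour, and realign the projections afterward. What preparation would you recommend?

Cover the tube with a few layers of reflective Mylar at the organoids' height, and make sure it rotates freely. Nine hours that close exposes the walls to radiant heat, which can blur and buckle them. Waiting cannot prevent this, and realignment cannot repair it. The film reflects heat with little X-ray loss.

Use just-melted cocoa butter for embedding, letting it set before wrapping. Although crystalline, it looks even at 0.6 μm, so begin with intensity-based segmentation.

How much shielding helps is uncertain. Check by scanning spare organoids with the film first, then without it.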